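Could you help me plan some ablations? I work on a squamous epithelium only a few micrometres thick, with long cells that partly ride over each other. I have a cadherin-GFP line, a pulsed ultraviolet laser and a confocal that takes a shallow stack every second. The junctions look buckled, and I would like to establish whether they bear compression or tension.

Add a nuclear label, such as histone-RFP, before you begin. In cells like yours, nuclei can reach past their own apical outlines and lie under junctions. In the fly amnioserosa, hitting them is associated with outward movement in otherwise inward-moving tissue, so aiming by cadherin alone could give you the wrong sign.

First, make pilot cuts to see how far damage spreads sideways and downwards. That sets your clearance. If nuclei lie well below it, the risk is smaller.

Immediately before each real cut, collect both channels from the junctions down through the nuclei. Pick a site clear of every nucleus, whichever cell owns it. Repeat the stack afterwards, have hits scored by someone who cannot see the movement, and present those cuts separately.

Next, measure displacement by particle image velocimetry. Try 3 µm projections at one second before and five seconds after firing, with a 3 µm interrogation window and a 6 µm search window. Remove the shortest tenth of vectors. For each remaining vector v at position p, with the cut at c, compute cos θ = v·(c−p)/(|v||c−p|). Angles under 90° are inward. Give speeds and the inward fraction for each specimen.

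Over that same interval, confirm that uncut tissue stays nearly still and a known tensed tissue springs outward.

If any of your cuts move outward, tabulate direction against hits. The association comes from one tissue and its mechanism is unknown, so test it with deliberate shots over and away from nuclei. Entertain local tension only if outward movement survives sparing them.

Finally, be careful with inward movement too. Ablated cells can lose microtubules within seconds to a minute, letting neighbours push into them, and a five-second measurement does not exclude leakage or wound contraction. Support compression by comparing straight, curved and tricellular junctions and looking for bulging in live cross sections.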